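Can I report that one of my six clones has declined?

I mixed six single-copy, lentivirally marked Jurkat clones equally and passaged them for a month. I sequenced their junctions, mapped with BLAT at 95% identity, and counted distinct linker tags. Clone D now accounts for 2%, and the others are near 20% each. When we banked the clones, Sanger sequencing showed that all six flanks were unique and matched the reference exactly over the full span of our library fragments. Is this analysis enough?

Best answer: A hasty review might blame your cutoff and wrongly dismiss the decline. A 95% filter can erase a clone when its flank differs from the reference, because all its reads then fail together. Your Sanger results rule that out, since all six flanks match across the region sequenced. You also counted tags, so the limited supply of shear lengths is irrelevant.

Keep your settings. Divide each clone's distinct tags by the total for all six, and report that D is now about 2%, compared with the one sixth you seeded.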